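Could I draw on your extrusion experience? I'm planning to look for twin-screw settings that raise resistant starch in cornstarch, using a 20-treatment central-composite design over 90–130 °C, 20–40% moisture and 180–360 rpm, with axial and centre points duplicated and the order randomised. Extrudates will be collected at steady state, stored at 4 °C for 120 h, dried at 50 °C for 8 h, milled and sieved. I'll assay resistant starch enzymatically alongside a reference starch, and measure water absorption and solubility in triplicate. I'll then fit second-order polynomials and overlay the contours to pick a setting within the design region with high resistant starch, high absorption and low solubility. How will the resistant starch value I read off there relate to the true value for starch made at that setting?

Your number passes through an assay and then a fitted surface, so I would consider both. The usual enzymatic method was developed for starchy foods and resistant starch ingredients, including retrograded maize starch. It relies on a milled sample that enzymes can reach, a resistant fraction that survives digestion and sediments, and a residue that dissolves in alkali. Your cold-stored extrudate should meet those conditions, since its resistance will come mainly from retrograded amylose. Ordinary cornstarch may give only roughly 1 to 3%, where relative precision is poorer, so choose a reference near that level. Storage and drying contribute to the result, but they are part of making your product.

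The other question is whether a quadratic can represent the response. It would mislead if there were a sharp peak or threshold between settings, most plausibly where starch melts incompletely in the cool, dry corner. Over most of your range, though, melting, shear breakdown and retrogradation should change fairly smoothly. You have ten coefficients to fit, replicated points to test lack of fit, and no extrapolation, so a large failure is unlikely to pass unnoticed.

Picking the best-looking setting also favours places where noise lifted the surface. Fitting pools that noise, and your absorption and solubility constraints limit how freely you can chase it. If run-to-run scatter were 0.2 percentage points, the fitted value would have an uncertainty of roughly 0.1 to 0.2 points, with optimism probably no larger. That would dominate only if the whole surface were nearly flat.

You should expect the value you read off to be a reasonable estimate of the true one, within the model's uncertainty and perhaps slightly high, with less precision near the edges. It applies to starch given the same storage, drying and milling. Go ahead as planned, and make a fresh batch at the chosen setting to confirm the figure you report.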